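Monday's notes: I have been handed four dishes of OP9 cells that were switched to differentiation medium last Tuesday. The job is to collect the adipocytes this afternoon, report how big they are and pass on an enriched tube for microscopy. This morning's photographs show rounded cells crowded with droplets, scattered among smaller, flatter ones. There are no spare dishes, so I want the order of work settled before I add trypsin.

I should keep the pellet and everything above it until I have looked at both. After six days, I expect OP9 cells of all stages at the bottom, from about 7 to 40 µm, with many larger than 35 µm. Saving only the surface could cost me the whole harvest. Floating adipocytes do turn up in C3H10T1/2, mouse ear mesenchymal and human marrow stromal cultures, and there is no established explanation for the difference.

Since the evidence for pelleting is only qualitative, I will take a mixed reference sample before my gentle spin. Then I will compare its counts and diameters with the pellet's, watching the cells above 30 µm. If those run short, I will search the upper fractions and look for oil from burst cells. Lipid staining alone will overcount mature cells, so I will use diameter and droplet pattern together.

Should a layer float, I will lift it off and wash it. More likely I will need our micropillar array to enrich by size, after checking its cutoff with these cells. I will avoid the fluorescence sorter, where 20 psi could lose nearly all the biggest ones.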